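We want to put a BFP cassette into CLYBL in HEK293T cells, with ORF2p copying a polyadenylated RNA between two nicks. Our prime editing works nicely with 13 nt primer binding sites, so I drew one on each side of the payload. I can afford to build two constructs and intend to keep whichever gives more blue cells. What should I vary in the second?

Vary binding site length, making both about 30 nt, and judge the constructs on junction accuracy as well as blue cells.

Annealing does not guarantee where ORF2p starts. It favors poly(A) and extends mismatched primers, so the first genomic flap can apparently prime on the tail, even if the flap is not T-rich. Those cells still turn blue. With 13 nt, expect only about half of first-strand junction reads to be clean, even if the opposite junction exceeds 95%. Around 30 nt can bring that to roughly 80% at similar efficiency. Skip 50 nt, which reduces insertion.

Transfect both constructs in independent experiments, record insertion rates, and amplify each junction separately. Keep gel cuts and analysis windows wide enough for insertions of tens of bases and deletions of 40–80 bp. For each junction, divide indel-free reads by all quality-passing reads.

The length guidance comes from a single locus, so let your own comparison decide. Finally, check the winner with spanning long reads, because payload deletions can occur beside the second-strand site.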